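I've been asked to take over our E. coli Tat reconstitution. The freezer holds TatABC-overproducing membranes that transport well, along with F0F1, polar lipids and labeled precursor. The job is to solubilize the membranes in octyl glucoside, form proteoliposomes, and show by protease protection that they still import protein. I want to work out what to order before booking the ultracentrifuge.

I need purified MPIase first. Good starting membranes won't guarantee activity, because this required glycolipid carries over poorly into rebuilt vesicles. I can keep octyl glucoside.

I'll make liposomes with MPIase and dioleoylglycerol at 25% each, then fuse one phospholipid equivalent into four of proteoliposomes by freezing, thawing and sonicating three times. That leaves about 5% each. A parallel batch lacking only MPIase will test the requirement in my hands.

My score will be loading-corrected protected protein over input, including uncleaved precursor. Waiting for a mature band could hide successful transport.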